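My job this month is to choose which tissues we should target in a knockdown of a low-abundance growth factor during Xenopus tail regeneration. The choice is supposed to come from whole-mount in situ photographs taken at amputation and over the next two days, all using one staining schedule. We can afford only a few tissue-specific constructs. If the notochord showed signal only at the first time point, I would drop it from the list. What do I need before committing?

Dropping the notochord would depend entirely on believing a blank in healed tails. Yet staining that works on a fresh cut can miss a scarce transcript after the wound closes, probably because reagents no longer get in. That rests on qualitative observations of two genes, and it could make me discard the very tissue we should target. A whole-stump PCR would not settle it, since it cannot tell me the level in the notochord.

Before ordering constructs, I will fix a batch at one day and then trim the healed ends from half. Trimmed and untrimmed tails will each get antisense and sense probes under our normal schedule, with just-amputated tails as the run control. I will disregard any color that sense also produces.

If neither group stains well, I will try longer development, setting the time on healed tails and matching it for sense. Continued faintness could mean low or falling expression, which would lower the notochord's priority. If both stain specifically, it stays on the list. If only trimmed tails do, it also stays, and I will redo the map with opened samples.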